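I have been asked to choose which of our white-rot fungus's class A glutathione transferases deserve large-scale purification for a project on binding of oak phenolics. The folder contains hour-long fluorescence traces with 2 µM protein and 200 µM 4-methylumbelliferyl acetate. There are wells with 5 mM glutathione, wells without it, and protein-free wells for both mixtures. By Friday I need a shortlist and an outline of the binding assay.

My shortlist depends mostly on how I read the wells without glutathione. These enzymes can cleave the ester slowly on their own, so those wells are activity measurements. Glutathione boosts some isoforms and suppresses others. If I ranked by glutathione-stimulated signal, I could drop the very proteins we need.

I will calculate two numbers per isoform, each being the initial slope minus the protein-free slope for the same mixture. The blanks must stay separate because glutathione also attacks the ester. A clear excess in either condition means activity, and a dependable glutathione-free rate earns a place on the shortlist.

I particularly want to keep suppressed isoforms, where the ester probably sits in a ligand pocket overlapping the glutathione site. That is only a kinetic inference, and a high blank could hide weak activity, so I will request a glutathione titration. Before scaling up, I also want an inactive mock purification and product above 2 µM.

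For binding, I will vary ester and phenolic concentrations without glutathione and fit the inhibition. Product standards containing each phenolic will reveal any quenching.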